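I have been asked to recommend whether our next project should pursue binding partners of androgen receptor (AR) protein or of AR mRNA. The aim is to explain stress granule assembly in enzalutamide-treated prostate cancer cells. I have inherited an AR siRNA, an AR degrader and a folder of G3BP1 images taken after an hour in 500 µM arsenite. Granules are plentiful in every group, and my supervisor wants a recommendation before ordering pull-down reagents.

To choose between transcript and protein, I first need conditions where losing AR matters. These images cannot supply them, because above about 100 µM arsenite even knockdown cells assemble normally.

I need stress so mild that granules depend on enzalutamide sensitization. I'll give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours and try an hour of 0, 10, 20, 50 and 100 µM arsenite. I want the lowest dose where the pair works and neither works singly, probably 20 µM.

Then I'll compare siRNA and degrader against their matched controls under that pair, fixing at 30, 60 and 75 minutes. The first two times matter most, since knockdown cells should be drawing level by the last.

The siRNA removes both molecules, whereas the degrader should spare the mRNA, which I'll verify by RT-qPCR alongside a protein blot. If only siRNA slows assembly despite near-complete degradation, I'll recommend the transcript, as I expect to. If both do, the protein stays in play. Support for this window is slim, so I want a second siRNA to agree before we order.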